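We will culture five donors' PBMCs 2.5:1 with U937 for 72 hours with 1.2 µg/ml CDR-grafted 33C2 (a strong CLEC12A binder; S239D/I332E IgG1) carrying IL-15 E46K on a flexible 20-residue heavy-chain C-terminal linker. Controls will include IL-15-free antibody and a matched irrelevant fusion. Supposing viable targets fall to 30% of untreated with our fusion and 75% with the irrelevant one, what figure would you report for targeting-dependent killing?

Let's start with what each well contains. Both fusions bring the enhanced Fc and the IL-15 mutein, and both face the same donor's alloreactivity, so the drop to 75% captures the effect of adding such a molecule without CLEC12A recognition. The further drop to 30% is what we get by aiming it at the target.

Could grafting the CDRs or attaching IL-15 have spoiled binding? Grafting can cost affinity, but the cytokine sits on a flexible linker at the opposite end from the binding sites. We also have roughly 7 nM of a bivalent molecule derived from a strong binder, so the loss would have to be substantial to leave targets poorly coated. Most tellingly, a fusion that no longer bound should behave like the irrelevant one, and ours clearly doesn't. Any modest affinity loss is simply part of the performance we are measuring.

We might also wonder whether Fc receptors on U937 and monocytes capture the fusions and present IL-15 regardless of specificity. Some capture is plausible, but the matched control shares it, and its entire effect is only 25 points. It cannot readily explain the gap between the two.

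So we divide 30 by 75 and get 0.40, and we report 60% targeting-dependent killing relative to the irrelevant fusion, calculated within each donor and then summarised. The same difference is 45 percentage points on the untreated scale, while 70% is the total effect. We should define killing as the net reduction in viable targets at 72 hours, since that includes any slowed growth. The 60% covers both Fc-mediated killing and targeted IL-15 activity, and our IL-15-free antibody will show how much the cytokine adds.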